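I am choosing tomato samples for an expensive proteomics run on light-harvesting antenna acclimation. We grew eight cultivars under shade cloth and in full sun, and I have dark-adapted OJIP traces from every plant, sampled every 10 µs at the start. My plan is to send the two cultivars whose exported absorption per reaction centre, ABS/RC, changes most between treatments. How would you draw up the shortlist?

Rank the cultivars after multiplying each trace's ABS/RC by its own 1 + C. The export assumes unconnected photosystems, and shade can alter excitation sharing enough to reverse a difference.

Using fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm), calculate:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Test and report both corrected and uncorrected shade effects. The correction rests on a debated model, so check conflicting shortlists against chlorophyll content and CO₂ gain per absorbed photon before sending samples.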